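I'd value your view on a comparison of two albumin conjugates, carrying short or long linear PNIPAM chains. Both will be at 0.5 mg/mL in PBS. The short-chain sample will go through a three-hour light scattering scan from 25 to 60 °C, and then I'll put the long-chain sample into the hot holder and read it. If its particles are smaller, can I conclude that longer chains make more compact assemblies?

Your samples differ in how they arrive at 60 °C as well as in composition. Clusters that form during a transition can be trapped at a size reflecting the speed of arrival, and if they remain sticky, their age matters too.

Protein–PNIPAM conjugates in PBS form smaller particles when heated faster, perhaps because the material is shared among more nuclei. Hot PNIPAM can also go on aggregating in salt for hours. Your short-chain sample gets both slower heating and longer in the heat, so it could come out larger even if chain length did nothing.

Compare them at one heating rate and one elapsed time. Start each at 25 °C, jump to 60 °C at 10 °C/min or faster, and take five readings after about 30 seconds. Don't wait out an upward drift, which may be aggregation, and run a water control. Use fresh aliquots if the cold distribution fails to return. Find the transitions in separate stepped runs, and report each hot size with its achieved rate, medium and time since heating.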